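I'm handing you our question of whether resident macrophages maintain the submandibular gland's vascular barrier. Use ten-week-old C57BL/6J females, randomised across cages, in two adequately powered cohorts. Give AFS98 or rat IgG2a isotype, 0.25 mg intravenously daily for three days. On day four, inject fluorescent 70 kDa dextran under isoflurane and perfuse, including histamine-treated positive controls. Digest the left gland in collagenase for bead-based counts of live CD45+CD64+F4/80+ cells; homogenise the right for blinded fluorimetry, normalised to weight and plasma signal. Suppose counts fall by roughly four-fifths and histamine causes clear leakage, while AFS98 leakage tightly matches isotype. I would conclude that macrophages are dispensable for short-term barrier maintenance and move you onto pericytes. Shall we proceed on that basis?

The inference depends on whether the assay could detect a leak and whether the relevant macrophages were gone. Salivary capillaries are fenestrated, so baseline dextran escape might obscure a change, but the clear histamine response shows there is room to detect an increase. Perfusion and plasma normalisation address retained blood and dosing differences, and both arms receive isoflurane. A tight match to isotype is therefore a credible negative.

I also doubt the fall in counts would be a staining artefact. AFS98 binds CSF1R, which your gate does not use, and counting beads avoid the ambiguity of percentages. Using opposite glands is reasonable for a systemic treatment.

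The harder question is which cells make up the surviving fifth. Most adult submandibular macrophages are closely associated with acini and ducts, while those most plausibly supporting the barrier are a smaller population beside vessels. Subsets can differ in how quickly they disappear under CSF1R blockade, and digestion erases their location. Results for this gland's CD206+ cells differ between labs, from relative sparing to marked loss. As a rough illustration, if perivascular cells were 15% of the total, you could lose four-fifths of all macrophages while keeping every one of them. Intravenous antibody should reach them readily, but access does not guarantee death within three days. Your result could therefore arise either because macrophages are unnecessary or because the necessary ones remain.

I would run the experiment with one addition before moving to pericytes. Reserve fixed glands from identically treated mice and count macrophages per length of CD31-positive vessel, using F4/80 with CD206 to identify them. If vessel-associated cells are largely gone, I would be fairly confident that macrophages are dispensable for short-term restriction of 70 kDa dextran. If they persist, the question remains open. I cannot predict whether they will be spared, but I am confident that total counts alone cannot exclude that risk.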